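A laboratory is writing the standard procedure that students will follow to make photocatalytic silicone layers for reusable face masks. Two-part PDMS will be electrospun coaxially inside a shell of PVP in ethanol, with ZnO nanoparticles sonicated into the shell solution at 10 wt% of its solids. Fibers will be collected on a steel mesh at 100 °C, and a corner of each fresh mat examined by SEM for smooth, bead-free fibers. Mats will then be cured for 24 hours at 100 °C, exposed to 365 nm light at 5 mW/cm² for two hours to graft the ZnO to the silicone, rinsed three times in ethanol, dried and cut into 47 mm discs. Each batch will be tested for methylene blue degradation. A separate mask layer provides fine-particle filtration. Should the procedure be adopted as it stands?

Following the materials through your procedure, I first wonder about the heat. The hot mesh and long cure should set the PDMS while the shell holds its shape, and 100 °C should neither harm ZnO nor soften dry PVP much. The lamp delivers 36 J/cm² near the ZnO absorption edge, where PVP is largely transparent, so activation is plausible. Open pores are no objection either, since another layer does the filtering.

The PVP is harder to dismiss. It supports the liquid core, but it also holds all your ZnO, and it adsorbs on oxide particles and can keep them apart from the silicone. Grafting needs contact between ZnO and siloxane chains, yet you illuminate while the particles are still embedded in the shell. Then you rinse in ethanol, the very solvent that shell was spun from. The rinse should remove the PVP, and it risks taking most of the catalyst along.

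That makes me question what is gained by adding ZnO so early. Grafting needs only particles, silicone and light, which could meet after the shell is gone. Your order saves a soaking step, but gives poorer contact and puts particles beside the core while it is still liquid.

From the chemistry alone I would have predicted only lost catalyst. The more serious cost is a finding from limited experiments on these materials: with ZnO in the shell, the fibers can merge into a nearly airtight film by the end of curing and washing. The cause is uncertain, and I wouldn't extend it to other formulations. Fresh fibers still look smooth and the film still degrades dye, so your students could approve layers that nobody could breathe through.

I wouldn't adopt it. Spin without ZnO, cure at 100 °C for 24 hours, and remove the PVP with the three rinses. Then immerse the mat in isopropanol containing 0.35 mg/mL ZnO, using 0.4 mL per mg of membrane, apply the same UV dose, rinse and dry. Add an airflow measurement on each finished batch, looking for roughly 80 to 180 litres per square metre per second at 100 Pa, and give the dye test an illuminated ZnO-free control to confirm that useful catalyst stayed on.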